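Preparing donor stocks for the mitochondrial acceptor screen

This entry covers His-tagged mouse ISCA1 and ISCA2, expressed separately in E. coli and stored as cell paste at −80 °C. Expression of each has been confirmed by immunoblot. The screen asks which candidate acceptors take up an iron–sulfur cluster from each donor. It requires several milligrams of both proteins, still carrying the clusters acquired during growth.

These paralogs may need different atmospheres. ISCA2 handles anaerobic purification well, whereas ISCA1 can precipitate, despite retaining nearly full, transferable [2Fe–2S] in air. Experience elsewhere is mixed, so validate each construct.

1. Purify halves of one pellet cold, with and without air. Keep buffers identical to isolate the effect of atmosphere.
2. Overlay the UV-visible spectra before anything else. Oxygen can alter cluster type or attachment while the protein stays loaded, so any mismatch makes anaerobic purification the default.
3. Where spectra agree, maximize moles of soluble monomer × occupancy / 2, which counts recovered clusters. Occupancy is iron or sulfide per monomer, whichever is lower, assuming one [2Fe–2S] per dimer.
4. Where only air succeeds, compare induced and uninduced ⁵⁷Fe-labeled cells by Mössbauer spectroscopy. This independently identifies the cluster present before lysis.
5. Test gel filtration and freezing on a portion, because ISCA1 is unstable once it loses its cluster.
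6. Run the screen anaerobically, since surviving purification in air does not make transfer oxygen-tolerant. Add DTT for [4Fe–4S] acceptors, because cluster fusion needs electrons.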